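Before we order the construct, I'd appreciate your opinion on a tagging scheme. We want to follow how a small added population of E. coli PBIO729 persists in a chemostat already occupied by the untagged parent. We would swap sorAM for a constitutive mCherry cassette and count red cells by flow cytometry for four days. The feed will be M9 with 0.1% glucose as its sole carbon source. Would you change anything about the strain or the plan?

Your insertion site suits this experiment. I would object if you needed the red cells to be sorbose-negative, since PBIO729 keeps growing on 1% sorbose after losing those transporter genes. That purpose requires removing the reductase gene sorE and accounting for the sorbose sensitivity it brings. Your feed supplies only glucose, though, and the replacement serves simply to make cells countable.

Start by sequencing across both junctions of the insertion. Then run pure tagged and untagged cultures through the cytometer to set your gates, followed by known mixtures to find the smallest red fraction you can detect. Use glucose-limited cells for this, because brightness can change with growth rate.

Next, start a control vessel with equal numbers of both strains. Any burden from the tag will appear as a steady decline in the red fraction, which gives you a baseline for the late arrivals. In the main runs, plot the logarithm of the red-to-unlabeled ratio against generations and compare the slopes.

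Go ahead and order the sorAM replacement as designed.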